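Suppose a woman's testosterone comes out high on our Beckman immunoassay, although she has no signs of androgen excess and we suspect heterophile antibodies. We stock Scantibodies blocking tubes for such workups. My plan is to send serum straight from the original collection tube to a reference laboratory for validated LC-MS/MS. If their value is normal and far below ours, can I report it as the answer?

Most people would simply accept the mass spectrometry result, and here that is right. Extra checking is needed when serum is treated with a blocker and remeasured by immunoassay: Scantibodies tubes can falsely raise children's LH on the DxI 800, sometimes tenfold or more. Your aliquot comes straight from the collection tube, so it never meets a blocker, and LC-MS/MS detects testosterone without antibodies. Neither heterophile antibodies nor a blocker artifact would account for its value. Report the LC-MS/MS result against that laboratory's reference interval, and tell the clinician that it supersedes the immunoassay.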